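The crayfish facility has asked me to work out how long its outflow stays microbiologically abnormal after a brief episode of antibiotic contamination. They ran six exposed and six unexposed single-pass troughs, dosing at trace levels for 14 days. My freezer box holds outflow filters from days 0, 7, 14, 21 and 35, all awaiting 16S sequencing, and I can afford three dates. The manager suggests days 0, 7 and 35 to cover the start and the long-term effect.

A community shift in flowing water can be brief: at low doses it may need two weeks to emerge, and it can fade after a week of clean supply while animal surfaces remain altered. Days 7 and 35 could therefore miss it on both sides.

I'll sequence day 14 first, then day 0. If day 14 shows a shift, day 21 is my best test of rapid fading. Everything else stays frozen.

After rarefying to a common depth, I'll compare exposed and unexposed troughs within each date by Bray–Curtis PERMANOVA, shuffling troughs. Comparing only with day 0 would confuse treatment with ordinary drift. I'll call a date abnormal only if exposed-to-control distances stand above those among controls and those at baseline. Chance alone gives an average R² of 1/11 here, so a modest value won't persuade me.

If day 21 looks like its controls, I'll write "no detectable disturbance, previously exposed". That won't establish full recovery of water or crayfish. My expectations come from scant fish evidence, so if divergence persists, I'll request funds for day 35.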